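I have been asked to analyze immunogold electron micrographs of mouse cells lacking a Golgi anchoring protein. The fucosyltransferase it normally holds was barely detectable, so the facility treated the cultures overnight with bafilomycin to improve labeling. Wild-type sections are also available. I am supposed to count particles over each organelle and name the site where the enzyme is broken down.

My counts would describe drugged cells. If bafilomycin impedes Golgi export, gold will pile up over cisternae even when lysosomes are the normal endpoint, and finer resolution cannot fix that.

I will request fresh, bafilomycin-free cultures of both genotypes, either untreated or given E64d, leupeptin and pepstatin A for 24 hours. I will blot their purified lysosomes, matched by membrane marker, for whole enzyme and remnants that labeling could miss. A mutant surplus would indicate delivery. I need the protected samples because degradation may otherwise leave too little to see, though failure there would not disprove delivery.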